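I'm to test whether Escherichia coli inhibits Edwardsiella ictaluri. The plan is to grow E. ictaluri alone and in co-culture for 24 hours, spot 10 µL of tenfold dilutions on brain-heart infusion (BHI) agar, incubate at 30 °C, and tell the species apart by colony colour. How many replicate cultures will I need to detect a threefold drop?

That depends on the scatter in the counts, so first I should think about how a count arises. Control cells must start growing on the agar alone, while co-culture cells land among another species. If a medium carries something harmful that cells can remove together, survival depends on company, and the two arms get counted with different efficiencies.

Here the harmful thing is probably peroxide, which can form in autoclaved or light-exposed media. E. ictaluri can grow as patches on plain BHI agar and fail to give separate colonies. My controls could therefore read low, while catalase-positive E. coli might rescue its neighbours. Real inhibition could vanish, however many replicates I ran.

Bovine liver catalase restores isolated colonies, so it goes into every counting plate. I'll cool the agar to 45–50 °C, add fresh, filter-sterilized enzyme to 100 U/mL, and store the plates cold and dark. The evidence comes from one strain, so I'll first spot ours with and without it, looking for tenfold steps in the counts. If E. coli overgrows the spots, I'll add a selective agent as well and measure recovery against nonselective catalase agar, since plain BHI may itself fail. Then I'll run three cultures per condition on one batch of catalase plates, and set the final number from their scatter.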